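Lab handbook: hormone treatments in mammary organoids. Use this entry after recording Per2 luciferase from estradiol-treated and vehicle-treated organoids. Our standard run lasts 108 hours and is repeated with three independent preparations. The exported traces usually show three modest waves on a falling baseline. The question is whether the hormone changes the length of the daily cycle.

1. Keep five separate period estimates for every well: a damped cosine fit and the mean intervals between peaks, troughs, rising mean-crossings, and falling mean-crossings. Changing wave shape can push these in opposite directions. With three troughs, a two-hour shift in the last adds or removes an hour of period.

2. Give all five identical input so that they are comparable. Discard spikes and the initial 12 hours, subtract a centered 24-hour running mean, apply three-hour smoothing, and analyze hours 24 to 96.

3. Report each group's rhythmic fraction, because barely rhythmic controls make a poor reference. Count exponentially detrended raw traces whose circadian spectral peak significantly exceeds a 1/frequency² background.

4. Test each estimator with 10,000 label shuffles within preparations, applying Bonferroni correction to cover the multiple tests.

5. Publish every difference, since a bias shared across wells can produce a small p-value. Matching signs support a direction and range, a lone effect is tentative, and opposing significant effects leave the question unresolved.

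6. Confirm with another reporter. Evidence on how often reversals occur is thin, and no estimator is known to be best.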